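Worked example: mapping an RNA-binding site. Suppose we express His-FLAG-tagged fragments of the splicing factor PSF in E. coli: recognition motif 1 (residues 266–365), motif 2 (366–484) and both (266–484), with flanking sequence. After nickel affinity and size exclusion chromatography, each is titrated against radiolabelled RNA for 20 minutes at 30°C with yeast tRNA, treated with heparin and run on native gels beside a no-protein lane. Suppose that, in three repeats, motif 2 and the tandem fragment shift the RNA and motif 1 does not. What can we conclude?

The motif 2 fragment, residues 366–484, is sufficient to bind this RNA, whereas motif 1 alone shows no detectable binding under these conditions.

Both fragments containing motif 2 shift the probe in all three repeats. The no-protein lane marks the free RNA, while tRNA and heparin suppress weak, nonspecific associations, so the shifts represent reasonably stable complexes.

Could motif 1 have failed because it was unfolded after being cut from PSF? Recognition motifs are compact domains of roughly 80 to 90 residues that usually fold independently in bacteria. This one was made with flanking sequence and purified by size exclusion, which separates out large aggregates, so misfolding is not a likely explanation. More importantly, the mapping rests on a positive result: motif 2 binds without motif 1, whatever the state of that fragment.

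We can therefore place an RNA-binding site in motif 2 and its flanking sequence, and this readily explains the shift seen with the tandem fragment.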